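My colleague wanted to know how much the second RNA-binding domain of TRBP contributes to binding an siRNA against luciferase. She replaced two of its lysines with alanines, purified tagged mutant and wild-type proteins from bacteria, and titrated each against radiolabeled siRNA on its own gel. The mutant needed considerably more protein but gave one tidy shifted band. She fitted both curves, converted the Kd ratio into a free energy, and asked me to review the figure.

The weaker binding is credible, but the energy cannot yet be assigned to the domain. Disabling one TRBP domain can produce a larger, slower RNA complex, apparently through multimerization. Her tidy band could hold several proteins, and separate gels make this easy to miss. I recommend the following work.

1. Run both proteins side by side against trace siRNA, from subnanomolar to micromolar protein. Low and high wild-type concentrations will mark its one-protein and two-protein complexes. A mutant band above these suggests multimers.

2. Give priority to sizing, because replacing lysines changes charge, and shape affects migration too. Run gel filtration at three or more protein concentrations across each binding transition, and immunoblot the fractions for TRBP. A peak that holds its position suggests a defined complex. One that elutes progressively earlier suggests multimerization.

3. Include siRNA alone, which can elute like a protein over one and a half times its mass. Include protein alone to see whether assembly needs RNA. These sizes give only approximate stoichiometries, so settle doubtful ones by light scattering.

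4. Challenge preformed complexes with increasing unlabeled siRNA. A faster complex would suggest redistribution of extra protein. Direct release of probe would leave both a 1:1 complex and a stable oligomer possible.

5. Keep ΔΔG = RT ln[Kd(mutant)/Kd(wild type)] as the domain's contribution only if the compared complexes match in stoichiometry. Otherwise, show apparent Kd values beside sizes. The energy would not even be a safe upper or lower bound, since avidity could tighten apparent binding and sequestration could weaken it. Cross-check with isolated domains or a deletion shown to be monomeric.

The legend should not claim that domains deprived of RNA stick together, because that mechanism is unproven. It should specify the tag, expression host and buffer, which may influence assembly. Sizing another preparation in a second buffer would help check this.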